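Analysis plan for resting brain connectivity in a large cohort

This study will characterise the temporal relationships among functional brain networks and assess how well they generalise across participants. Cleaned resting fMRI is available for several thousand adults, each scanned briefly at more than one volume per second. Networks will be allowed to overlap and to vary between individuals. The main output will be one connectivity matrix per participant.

We will use stochastic PROFUMO with 100 and 150 modes as candidates and 25 as a benchmark. A small model alone would appear economical, but it assigns one time course to subcomponents that behave differently, a likely source of false, variable edges. We expect the larger models to supplement broad networks with overlapping modes, giving sparser and substantially more consistent connectivity despite the brief scans.

1. **Preparation.** All eligible participants will be included, without subject-level SVD reduction. Smoothness will be about 5 mm FWHM throughout cortex and subcortex.
2. **Mode retention.** No comparison will proceed until modes that are neither empty nor artefactual have been counted for the cohort and for individuals. Classic PROFUMO can prune a model to approximately 40, and stochastic inference alone may be insufficient protection. Participant-to-group map correlations will be flagged below 0.1 for noise and above 0.99 for prior dominance.
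3. **Labelling.** One-to-one spatial matches to the benchmark will be labelled primary, and the remainder secondary. Edges within and between both classes will be retained.
4. **Connectivity.** Partial correlations will use an initial Tikhonov parameter of 0.01. After applying z = atanh(r), we will correlate upper triangles between participants.
5. **Signal mixing.** Data weighted by each benchmark map will be reduced to five components by participant-level and then group-level PCA. Temporal ICA of the concatenated series will yield subcomponents, each assigned to its best-correlated mode across fits, noting that larger fits offer more matches. We will repeat this after regressing out the remaining benchmark time courses. A shift back to the benchmark will suggest that secondary modes reflect cross-network activity.
6. **Selection.** Cross-validated prediction of a trait reserved for this purpose will determine the final dimensionality, since the most consistent model need not predict best.
7. **Sensitivity.** Shrinkage may contribute an unknown share of the agreement. We will rebuild the matrices from time courses regressed without the group prior and test participant identification across scan halves.

Conclusions will not be extended beyond 150 modes, or to small cohorts, spatial ICA or hard parcellations.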